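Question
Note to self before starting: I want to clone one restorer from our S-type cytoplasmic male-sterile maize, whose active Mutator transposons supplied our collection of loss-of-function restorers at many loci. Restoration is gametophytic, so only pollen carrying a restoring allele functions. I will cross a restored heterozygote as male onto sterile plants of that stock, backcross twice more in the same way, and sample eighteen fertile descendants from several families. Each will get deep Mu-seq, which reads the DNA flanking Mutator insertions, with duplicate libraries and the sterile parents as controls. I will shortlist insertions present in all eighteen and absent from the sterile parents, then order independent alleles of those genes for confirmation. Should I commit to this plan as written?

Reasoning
Your plan depends on every fertile descendant carrying the original restorer, so that is the step to test. With a heterozygous male in S cytoplasm, only restorer-bearing pollen functions, and essentially all offspring should inherit the allele. You therefore lose little by having no sterile siblings. Homozygous lethality, which I know affects many such restorers, is also harmless here because the allele stays heterozygous.

Linked insertions will survive three crosses, but they only lengthen the shortlist, and independent alleles will sort them out. Deep duplicate libraries make a missed insertion unlikely. The restorer might not be tagged at all, though its origin makes that a reasonable gamble.

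The harder problem is that your sterile stock is the one that generated the collection. Mutator is still active, and disrupting any of many genes can restore pollen. A new restorer can arise in either parent's germ line, and pollen carrying it passes the same selection as pollen carrying yours. In a plant with two unlinked restorers, three-quarters of the pollen functions, and a third of that lacks the original allele. A family could thus switch restorers while remaining fertile throughout. Sequencing the sterile parents would not rescue the analysis, because one such descendant among the eighteen removes the true insertion from your shortlist.

I cannot tell how often this will happen without the mutation rate. Each new allele competes with abundant pollen carrying the original, so most lineages should stay correct. Still, the stock has demonstrably produced these mutations, and your filter tolerates no exceptions.

I would keep the crosses, but would not commit to the plan as written. Score the pollen of each male before using him, choosing plants with about half filled grains and rejecting those nearer three-quarters. Because that cannot catch a replacement arising in a single pollen grain, also rank insertions absent from the sterile parents by how many descendants and families share them, allowing a few plants or one whole family to lack a candidate. Then order independent alleles for the best-ranked genes.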